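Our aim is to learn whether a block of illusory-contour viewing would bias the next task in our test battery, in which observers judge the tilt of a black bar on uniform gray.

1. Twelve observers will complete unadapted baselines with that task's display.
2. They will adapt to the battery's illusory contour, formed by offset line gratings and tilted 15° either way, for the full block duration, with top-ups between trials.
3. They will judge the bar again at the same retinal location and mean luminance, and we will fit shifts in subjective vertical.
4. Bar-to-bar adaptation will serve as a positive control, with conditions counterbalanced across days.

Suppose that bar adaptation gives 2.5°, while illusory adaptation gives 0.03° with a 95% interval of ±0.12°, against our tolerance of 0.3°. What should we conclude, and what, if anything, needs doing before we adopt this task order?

The interval for illusory adaptation runs from about −0.09° to 0.15°, so even its far end is only half the 0.3° tolerance. That is positive evidence that any average bias is small enough, provided the test gave the bias a fair chance to appear.

My first concern would be too little exposure. Tilt aftereffects build with adaptation time, with diminishing returns, and fade afterward, so a brief adaptor could understate what a real block does. But these observers adapt for the full block duration and then receive top-ups. In the battery, any aftereffect would be decaying during the bar task, whereas here it is being maintained. I would expect this test to match or overstate the real carryover, and longer adaptation would describe a situation the battery never creates.

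Next I consider the angle, because a larger tilt does not keep producing a larger aftereffect. Repulsion is usually strongest around 10° to 20° and weakens beyond that, so 15° is a demanding choice. Using both directions also lets the shifts be measured relative to the adaptor, separating adaptation from a general drift in subjective vertical.

Could the measurement simply be insensitive? The 2.5° shift after bar adaptation shows that these observers and this fitting procedure register an aftereffect, and the narrow interval shows adequate precision. Retinal location and mean luminance are matched, while counterbalancing across days makes order an unlikely explanation.

I can also imagine that the illusory contour adapts mechanisms that a black bar hardly depends on, or that the inducing lines offset some of the contour's effect. Those possibilities would matter for a claim about whether real and illusory contours share neural machinery, and testing with an illusory contour would then be useful. Here, though, the question is whether this particular display biases this particular task, and the outline uses both as they will appear in the battery. Whatever the reason for the small net effect, it should apply there too.

I would conclude, with good confidence, that the illusory-contour block does not shift average bar judgments by an amount that matters at your tolerance. Go ahead and adopt the task order. Nothing further needs doing.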